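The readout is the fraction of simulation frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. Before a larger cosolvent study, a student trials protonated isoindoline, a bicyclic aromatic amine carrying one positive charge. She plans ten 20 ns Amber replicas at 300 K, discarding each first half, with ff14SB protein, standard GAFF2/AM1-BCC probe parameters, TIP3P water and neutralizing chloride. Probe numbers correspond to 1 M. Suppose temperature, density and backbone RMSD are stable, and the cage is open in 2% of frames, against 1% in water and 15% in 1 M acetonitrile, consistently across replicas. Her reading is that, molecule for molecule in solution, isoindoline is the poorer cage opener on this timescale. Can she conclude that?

The comparison requires both a trustworthy opening frequency and comparable concentrations of dissolved probe. Agreement across ten replicas makes sampling noise an unlikely explanation for 2% against 15%, and slower opening falls outside a claim limited to this timescale.

Isoindolinium, however, can interact with more than the cage. Its flat aromatic ring can also stack against other probes. The positive charge might be expected to prevent this, but neutralization adds roughly 1 M chloride, which shortens the screening length to about 0.3 nm and can bridge ammonium groups. At 1 M, probes are only about 1.2 nm apart on average, so encounters are constant, and standard GAFF2/AM1-BCC parameters do not guarantee the correct balance between association and hydration. Small, water-miscible acetonitrile is expected to remain much better dispersed.

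Clustering could therefore leave far less isoindolinium available than its nominal concentration implies. It raises opening by one percentage point over water, against fourteen for acetonitrile. Assuming a roughly linear response, a free concentration near 70 mM would erase the difference per molecule. That requires over 90% sequestration, which transient pairs would not produce but a large aggregate could.

None of the reported checks excludes such an aggregate. Temperature, overall density and backbone RMSD can all remain stable while probes cluster, and clustering could recur in every replica.

She cannot yet draw the per-molecule conclusion. She should first measure probe cluster sizes and free monomer concentration over the retained halves of the existing trajectories. If most probes remain dispersed, her reading holds for the chloride salt in this model. If most are aggregated, the runs show only that this nominal 1 M preparation opens the cage less often.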